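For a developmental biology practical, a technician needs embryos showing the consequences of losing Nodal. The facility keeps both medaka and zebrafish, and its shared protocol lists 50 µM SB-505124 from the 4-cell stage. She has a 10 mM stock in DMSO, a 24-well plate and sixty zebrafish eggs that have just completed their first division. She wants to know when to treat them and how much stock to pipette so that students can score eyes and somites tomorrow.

A visible Nodal phenotype requires two things. The inhibitor must arrive before the signal has done its work, and the embryo must survive long enough to show the consequences. The first requirement sets the latest useful start, before gastrulation. The second sets the earliest, and depends on the species.

In medaka, exposure before the blastula stage is reported to cause disintegration, which is why they receive 7.5 µM only once they are blastulae. These eggs, however, are zebrafish, which tolerate treatment at four cells and go on to resemble Nodal mutants. The listed timing meets both requirements, so she should follow the protocol as written.

The amount follows from conserving the drug during dilution. Stock concentration times stock volume equals final concentration times final volume, so each 1 mL well needs 1,000 µL × 50 µM ÷ 10,000 µM, or 5 µL. She adds this after the next division, gives control wells 5 µL of DMSO and incubates at 28 °C. Tomorrow the students can look for cyclopia and missing somites.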